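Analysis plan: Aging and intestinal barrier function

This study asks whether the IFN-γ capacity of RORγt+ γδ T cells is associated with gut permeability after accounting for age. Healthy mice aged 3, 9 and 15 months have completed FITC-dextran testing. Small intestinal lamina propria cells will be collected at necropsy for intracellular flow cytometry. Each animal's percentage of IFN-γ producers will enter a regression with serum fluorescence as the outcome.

The predictor will come from IL-23-primed wells. Unprimed stimulation would leave nearly every value close to zero and could conceal an association. IL-12 priming would lower totals, mostly by underrepresenting IL-17A/IFN-γ coproducers.

Cells will receive mouse IL-23 (40 ng/mL) for 3 hours at 37°C in complete medium without transport inhibitor. PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) will then be added for 3.5 hours before cold washing and staining.

Capacity is defined as 100 × (IFN-γ+IL-17A+ events + IFN-γ+IL-17A− events) / live RORγt+ γδ events, less the matched monensin-only percentage. Permeability will be regressed on this value and age. Both subsets will also be reported, labeled by stimulus.

Unprimed PMA/ionomycin/monensin wells will show whether responses depend on priming. Batches lacking IFN-γ after priming will undergo checks of IL-23 activity and Tbet expression before modeling, regardless of IL-17A staining. Because support for preferring IL-23 is limited, paired IL-12 wells (20 ng/mL, same schedule) will estimate the difference at each age.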